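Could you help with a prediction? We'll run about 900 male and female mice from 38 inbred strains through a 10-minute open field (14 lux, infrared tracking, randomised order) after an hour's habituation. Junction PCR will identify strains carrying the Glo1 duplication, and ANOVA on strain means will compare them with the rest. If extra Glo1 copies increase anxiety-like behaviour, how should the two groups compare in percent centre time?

The open field sets a mouse's tendency to explore against its avoidance of exposed space. More anxious animals stay near the walls, so percent centre time falls as anxiety-like behaviour rises. Dim lighting at 14 lux should encourage enough centre exploration to leave room for a decrease.

If extra Glo1 copies increase anxiety-like behaviour, **strains carrying the duplication should spend a lower percentage of time in the centre** than strains without it. This also fits the biochemistry, since glyoxalase 1 clears methylglyoxal, a partial agonist at GABA-A receptors, and more enzyme would mean less of that inhibitory signal.

Inbred strains are unevenly related, so I did consider whether shared ancestry could alter this. It can make 38 strain means worth fewer than 38 independent observations and the ANOVA's P value somewhat optimistic, which bears on how strongly an association would demonstrate causation. To overturn your prediction, though, carriers would have to share other variants that raise centre time enough to cancel the Glo1 effect, and nothing you describe points that way.

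Expect a shift in the group average with considerable overlap between individual strains, because many genes affect this behaviour. Roughly 24 mice per strain should give reasonably precise means, and using those means as the unit of analysis is appropriate. Plot them by duplication status and report the carrier minus non-carrier difference with its confidence interval. Under your hypothesis, that difference should be negative.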